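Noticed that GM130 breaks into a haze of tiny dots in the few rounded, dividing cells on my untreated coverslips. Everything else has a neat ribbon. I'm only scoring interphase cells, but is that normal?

Yes, that's normal. The Golgi disassembles at every mitosis so that it can be shared between the daughter cells. The ribbon unlinks in late G2, breaks up through prophase and prometaphase, and by metaphase GM130 appears as tiny dots on a diffuse haze. It reassembles during telophase and cytokinesis. Neat ribbons in the surrounding cells are a good sign that your culture and staining are fine.

Carry on scoring interphase cells, using the same exclusion rule on every coverslip:

- Decide which cells to exclude from the DNA channel before looking at GM130, so that Golgi shape doesn't influence the choice. DAPI or Hoechst is enough.
- Leave out anything with condensed chromosomes, including prophase cells, which can still be fairly flat.
- Skip small, paired daughter cells that are still joined or have compact nuclei, because their ribbons may not have re-formed yet.

If you'll be comparing these with treated coverslips, keep a tally of the cells you exclude. A treatment that changes cell cycle progression can shift the apparent rate of Golgi fragmentation, and the tally will help you spot that.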